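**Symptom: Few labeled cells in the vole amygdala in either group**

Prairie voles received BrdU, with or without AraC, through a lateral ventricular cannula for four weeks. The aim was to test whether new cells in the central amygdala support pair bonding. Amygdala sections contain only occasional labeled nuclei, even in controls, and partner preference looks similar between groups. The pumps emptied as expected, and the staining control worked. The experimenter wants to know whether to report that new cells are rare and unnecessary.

**Remedy:** Run a small cohort with systemic BrdU, and measure whether AraC suppresses labeling in the amygdala itself before making either claim.

1. Establish where the target's progenitors divide. If that is unknown, treat this lateral site as beyond the infusion's reach.
2. Load the pumps with AraC or vehicle only.
3. Give every vole intraperitoneal BrdU once a day while the pumps run. General practice in rats suggests 50–200 mg/kg. Find the lowest dose that produces reliable counts in voles without impairing growth, and read those counts as relative, since divisions between injections can escape labeling.
4. Count the central amygdala alongside a periventricular positive control from the same brains.
5. Work out each region's knockdown as 1 − (mean count with AraC ÷ mean count with vehicle).
6. Resume behavioral testing if both regions show knockdown. Inspect delivery and dose if neither does. If only the periventricular region responds, AraC is being delivered but probably misses the relevant progenitors. Consider an amygdala cannula, which requires its own validation, or select a different target.

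**Likely cause:** In rats, ventricular BrdU and AraC work chiefly on cells dividing close to the ventricles. Even a month of infusion appears to leave lateral regions unlabeled and unsuppressed, probably because the drugs are removed before they spread that far. An empty pump shows only that solution left the reservoir. Sparse labeling therefore cannot establish that new cells are rare, and preserved bonding cannot establish that they are unnecessary.

**Incomplete fix:** Injecting BrdU may restore the staining while the AraC effect remains close to zero. The regional comparison is what reveals this second failure.

**Limits:** This explanation rests on qualitative observations in rats, with no known distance boundary. The steps above check local suppression in your species and at your dose.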